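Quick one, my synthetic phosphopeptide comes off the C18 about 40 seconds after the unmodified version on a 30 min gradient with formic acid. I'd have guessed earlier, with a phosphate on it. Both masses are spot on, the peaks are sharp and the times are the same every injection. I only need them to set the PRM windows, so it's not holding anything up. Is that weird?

No, that's common with formic acid on C18. Although phosphate is polar, its negative charge partly offsets the peptide's positive charge, and lowering the net charge can increase retention. That often outweighs the added polarity, particularly in peptides with basic residues, so a 40 second delay is unremarkable.

With correct masses, sharp peaks and stable times, go ahead and centre each PRM window on its measured time, allowing about 1.5 to 2 minutes either side. Check once with the standards spiked into your real sample, since matrix can shift retention a little, and then narrow the windows if you need the cycle time.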